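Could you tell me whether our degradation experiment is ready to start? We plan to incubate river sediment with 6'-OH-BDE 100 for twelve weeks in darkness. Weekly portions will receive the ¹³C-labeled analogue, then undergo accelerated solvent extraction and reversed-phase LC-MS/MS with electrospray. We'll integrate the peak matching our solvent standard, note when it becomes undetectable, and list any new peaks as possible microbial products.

Most people would ask about ion suppression, but your label coelutes with the analyte and shares that effect.

I'm more interested in the forceful treatment standing between your experiment and your detector. Preparation can do chemistry of its own, depleting the starting compound and supplying relatives that seem to belong to the sample. People who sequence RNA meet this when library preparation turns their own primer into byproducts resembling real RNA tags, possibly because the copying enzyme runs to the primer's end and jumps templates.

Your extractor could likewise make something for which you'd credit the microbes, while pushing the parent below detection weeks too soon. The label rescues a concentration only if it converts equally and enough parent remains to measure.

In fact, native and labeled 6'-OH-BDE 100 both turn into a slightly earlier-eluting, unidentified OH-pentaBDE, and accelerated solvent extraction promotes the change. Revise the integration before starting. Run an extracted sediment spike beside a solvent standard to learn the spacing of the pair. Because matrix shifts retention, find both peaks afresh in each injection's labeled channel, and accept native peaks only if they coelute and show the confirmation transition. Then, for standards, blanks and every time point, divide native parent plus product by labeled parent plus product.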